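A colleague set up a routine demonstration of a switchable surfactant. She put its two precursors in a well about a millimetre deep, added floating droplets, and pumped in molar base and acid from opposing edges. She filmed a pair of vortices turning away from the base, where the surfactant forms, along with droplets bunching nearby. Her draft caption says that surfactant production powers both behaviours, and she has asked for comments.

Hold the caption until she has omitted each precursor in turn, with both feeds running at the original rate and depth. Such concentrated feeds can generate paired vortices on their own, perhaps by buoyancy, which makes direction inadequate evidence of Marangoni flow. She should judge the vortices and the bunching as two outcomes. Anything that survives both omissions does not require the product. If only bunching disappears, that is what she can attribute to the surfactant. She should also compare vortex speeds, since a surviving pattern may still receive some help from it.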